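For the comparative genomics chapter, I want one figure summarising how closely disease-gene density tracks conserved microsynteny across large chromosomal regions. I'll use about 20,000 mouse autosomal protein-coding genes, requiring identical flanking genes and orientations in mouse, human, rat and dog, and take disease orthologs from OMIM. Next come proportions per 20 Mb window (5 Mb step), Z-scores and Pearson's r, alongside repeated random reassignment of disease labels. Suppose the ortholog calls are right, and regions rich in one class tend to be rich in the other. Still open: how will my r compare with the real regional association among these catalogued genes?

Let's follow a gene from the catalogue to the final number. It starts with a mouse position and gains two labels. The synteny label is lost if a neighbour or orientation differs in any of the four species, so we leave behind some partly conserved genes, but that is our definition at work. The disease label misses genes absent from OMIM, which would matter for a claim about all disease genes. Our target is the catalogued ones, so we have a census and nothing is lost there.

Next the gene enters a window, alongside roughly 160 others. Raw counts could correlate simply because gene-rich windows hold more of everything, but we divide by gene number. Could that shared denominator manufacture a correlation? Both numerators are subsets that scale with it, so independently assigned labels give proportions with essentially zero expected correlation. Gene-poor windows will scatter more, but at 20 Mb few should be sparse enough to steer the result. A large olfactory receptor cluster may pull both proportions down, but that is a real regional feature of these genes.

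Then the window slides, and most genes get counted four times. We end up with nearly 500 points carrying roughly 120 windows' worth of separate sequence. To distort r, this reuse would have to favour unusual regions heavily, whereas it is nearly uniform apart from chromosome ends. It would exaggerate a textbook p-value, but rebuilding the same windows after each label shuffle carries the overlap into the null. Finally, Z-scoring only shifts and rescales each axis, leaving r untouched.

So we should expect a positive r that closely reflects the real association among these catalogued genes at the 20 Mb scale, with no substantial built-in inflation or attenuation. We can plot the two Z-score tracks, report r as the regional summary, and use the shuffles to show how it compares with randomly placed disease labels.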